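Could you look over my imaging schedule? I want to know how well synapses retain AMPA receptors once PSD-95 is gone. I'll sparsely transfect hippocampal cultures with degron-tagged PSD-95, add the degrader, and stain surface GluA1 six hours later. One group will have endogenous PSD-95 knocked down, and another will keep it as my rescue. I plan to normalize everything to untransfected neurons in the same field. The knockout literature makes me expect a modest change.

Test your rescue and your reference neurons first, and sample much earlier. In fly wings, rapidly sequestering tagged Dishevelled releases its partner Prickle despite untagged Dishevelled, even in untargeted cells on one side. Nulls show no release, and after protease cleavage Prickle regains membranes within an hour. PSD-95 may behave differently, but a knockout and a six-hour sample cannot settle that.

Use your fastest degradation conditions. Fix as soon as the tagged protein clears and again an hour later, including neurons that carry both forms. Stain GluA1, stargazin, an NMDA receptor subunit and a presynaptic partner such as neurexin. Run vehicle, degrader on untransfected cultures, and the induced degradation machinery without tagged PSD-95 alongside.

Measure synaptic and extrasynaptic signal in transfected neurons, in cells contacting them, and progressively farther away. Keep incoming and outgoing contacts separate, and average each position per culture.

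If any partner moves despite endogenous PSD-95, drop the rescue label. If nearby neurons respond, normalize GluA1 to neurons beyond the affected range or to separate coverslips.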